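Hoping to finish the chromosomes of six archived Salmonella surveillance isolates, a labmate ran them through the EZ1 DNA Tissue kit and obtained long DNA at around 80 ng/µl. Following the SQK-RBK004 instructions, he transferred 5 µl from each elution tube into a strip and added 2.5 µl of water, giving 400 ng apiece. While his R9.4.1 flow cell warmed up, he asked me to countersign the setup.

His arithmetic is correct, but he should remake the strip with 2 µl of eluate and 5.5 µl of water per tube. Anything over 2 µl of EZ1 buffer reportedly suppresses library preparation, with azide a possible culprit, and his tubes hold 5 µl. Dropping to 160 ng is the smaller risk, since chromosomes can close from about 125 ng without any cleanup. The threshold has little evidence behind it. He can test it by giving one original tube and a bead-cleaned aliquot their own barcodes and comparing yields.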